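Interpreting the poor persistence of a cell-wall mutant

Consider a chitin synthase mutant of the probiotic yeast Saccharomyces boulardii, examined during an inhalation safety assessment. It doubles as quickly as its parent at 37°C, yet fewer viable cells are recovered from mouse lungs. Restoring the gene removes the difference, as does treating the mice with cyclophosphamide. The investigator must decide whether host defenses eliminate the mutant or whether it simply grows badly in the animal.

These observations fit either explanation. Mice approach 38°C nightly, and growth at 37°C does not guarantee growth there. Cyclophosphamide can also cool them by about 1°C, potentially sheltering a heat-sensitive strain.

Assay parent, mutant and complement in liquid and on agar at their routine temperature and at 36, 37, 38 and 39°C, verified by probe to ±0.2°C. Plot mutant growth rate divided by parent growth rate from at least three independent runs. Resolve any fall in half degrees and confirm that complementation corrects it.

Then measure daytime and nighttime core temperatures before and during drug or vehicle treatment. A lower ratio at vehicle temperatures signals possible confounding.

To resolve it, warm treated mice to control temperatures and recalculate the deficit, defined as mean log10 parent burden minus mean log10 mutant burden. A restored deficit supports thermal restriction, whereas continued rescue supports immunity or another drug effect. Evidence for rescue by cooling remains limited and indirect, so run this control before asserting either cause.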